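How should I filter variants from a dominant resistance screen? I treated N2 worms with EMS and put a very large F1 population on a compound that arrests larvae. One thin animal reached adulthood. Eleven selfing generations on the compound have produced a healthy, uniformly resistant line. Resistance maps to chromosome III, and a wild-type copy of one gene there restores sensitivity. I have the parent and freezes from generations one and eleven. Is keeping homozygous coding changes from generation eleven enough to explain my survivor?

No, because that could miss a gene the survivor needed. Sequence generation one and keep its heterozygous calls.

Selecting an F1 does not guarantee dominance. Two recessive loss-of-function mutations in one complex or pathway can give a phenotype when both are heterozygous. If one protects by itself when homozygous, selection can fix it, and a partner whose homozygotes leave no offspring is purged. With nothing maintaining that partner, carriers make up 2/(2^n + 1) of fertile animals after n selfing generations, about 6% at five and 0.2% at ten. Linkage and selection delay this, but your line could breed true and be rescued by one gene after losing the other.

1. Save DNA from the earliest freeze without backcrossing, and sequence it beside the parent. Compare generation eleven, but never reject a variant for having vanished.

2. Retain missense, nonsense, splice and frameshift calls of either zygosity, essential genes included. Avoid a tight window around 0.5, since the partner may already be declining, and do not presume gain of function.

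3. Shorten the list by mapping, then run RNAi against every candidate in wild type on the compound. Carry on after your known gene scores. Partial knockdown can expose essential genes, although a negative rules nothing out.

4. Recreate the leading allele in clean N2 and test one and two copies. If knockdown mimics the mutant, that and your rescue predict sensitive heterozygotes, which would call for a partner search. If heterozygotes instead match the founder, you can stop.

5. Test double heterozygotes against both singles at the original dose. Survival of only the doubles supports the interaction. Plate many, as survivors may be scarce and scrawny.

6. Keep lethal or sterile alleles over a balancer, and genotype each thaw.

The evidence for such partner loss is slender and its frequency is unknown, so let steps 4 and 5 settle your case.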